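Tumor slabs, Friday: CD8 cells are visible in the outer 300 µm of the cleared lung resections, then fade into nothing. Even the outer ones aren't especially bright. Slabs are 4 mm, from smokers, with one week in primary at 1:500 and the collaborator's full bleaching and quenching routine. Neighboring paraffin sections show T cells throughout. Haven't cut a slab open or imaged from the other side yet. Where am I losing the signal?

My best bet is that antibody runs out near the surface, since one week at 1:500 is little for 4 mm of tumor. The dim rim suggests bleaching or quenching costs signal too. Smokers' carbon also blocks light and won't bleach.

First I'll halve a slab and image the cut face. A bright center means optical loss, calling for longer dehydration and fresh clearing medium, or less sooty regions. A stained rim alone means penetration, with restaining of that face confirming the epitope survived.

Next time I'll use 1 to 1.5 mm slabs, primary at 1:100 for 10 to 14 days at 37°C, refreshed midway, then far-red secondary for a week. I'll compare offcuts with and without each treatment, keeping peroxide before staining. If the routine uses copper sulfate after staining, that may dim the label. The effect varies, so I'll also test copper before the primary. If untreated pieces are also dim, I'll change clones.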